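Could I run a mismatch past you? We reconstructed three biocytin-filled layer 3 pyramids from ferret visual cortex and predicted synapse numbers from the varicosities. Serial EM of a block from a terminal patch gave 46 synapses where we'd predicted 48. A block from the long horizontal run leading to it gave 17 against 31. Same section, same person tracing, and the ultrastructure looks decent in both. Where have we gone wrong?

Most likely in assuming one synapse per varicosity in both places. That works in patches, but many swellings on the straight runs between them hold mitochondria without vesicles and make no synapse. In superficial pyramids of cat V1, only about half are synaptic. With the same tracer and good preservation, a similar difference in ferret is my best bet, though one block of each cannot establish its size.

1. Match each of the 31 predicted sites to its EM profile. Swellings without a vesicle cluster or postsynaptic density would confirm this explanation. Look for myelin too, but don't assume that excluding myelinated stretches will remove the shortfall.
2. Recheck vesicle-filled profiles scored as negative. Reaction product can hide presynaptic detail, and tangentially cut synapses are easily missed, so inspect adjacent sections or tilt the specimen.
3. If some swellings have no EM counterpart, check for lost sections and confirm that both counts cover the same length, using branch points and vessels.
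4. Match the patch site by site as well, because multisynaptic boutons can offset empty swellings.

If the difference holds, sample both compartments in all three cells and calibrate them separately. Your provisional factors are 0.96 for patches and 0.55 for runs. Keep a fixed size threshold, since many swellings on runs are tiny and the factor probably depends on which you count. First check what share of your varicosities lies on runs: at 10%, the total is only about 8% below your prediction, although connectivity between patches would change much more.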